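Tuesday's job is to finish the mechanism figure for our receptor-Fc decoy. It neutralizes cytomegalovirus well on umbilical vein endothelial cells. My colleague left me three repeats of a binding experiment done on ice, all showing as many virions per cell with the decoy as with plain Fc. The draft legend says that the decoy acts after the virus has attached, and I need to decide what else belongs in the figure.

That legend outruns the data. Chilled virions may merely be tethered, and warm cells could keep only half as many with decoy present.

I need a panel done entirely at 37°C: 20 minutes with decoy-treated or Fc-treated virus, then 100 in matching medium. Total particles per cell, without stripping, will test retention. Separate capsid and envelope labels will show what proportion penetrated. Only preserved retention with reduced penetration would earn the current wording.

Until then, my legend will say that cold binding was unaffected and stable attachment at 37°C remains untested.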